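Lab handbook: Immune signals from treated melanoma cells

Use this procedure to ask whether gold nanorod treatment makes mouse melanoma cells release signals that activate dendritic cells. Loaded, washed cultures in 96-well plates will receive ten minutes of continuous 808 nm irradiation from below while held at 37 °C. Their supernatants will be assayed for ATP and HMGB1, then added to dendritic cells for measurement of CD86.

1. Assemble the complete 37 °C setup before choosing a power. In some mouse melanoma cultures, a setting that preserves viability at room temperature harms warm cells without any nanorods. Cells killed that way can also release ATP and HMGB1.
2. Do not approve a setting by thermometer. Medium on the bench may gain just 2 °C at a power that is damaging at 37 °C.
3. Irradiate particle-free wells of each line for ten minutes in the warm setup, because lines differ in tolerance. For this type of rig, test 0.5, 1, 1.5, 2 and 2.5 W.
4. Measure viability after 24 hours against unirradiated wells held identically, so that handling losses are not blamed on the beam.
5. Select a power below the first decline in the least tolerant line. Avoid rounding upwards, since another half watt can cause harm.
6. Collect all treatment supernatants at that power. Carry laser-only supernatant through every assay, including the dendritic cell cultures, and judge the nanorod response against it.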